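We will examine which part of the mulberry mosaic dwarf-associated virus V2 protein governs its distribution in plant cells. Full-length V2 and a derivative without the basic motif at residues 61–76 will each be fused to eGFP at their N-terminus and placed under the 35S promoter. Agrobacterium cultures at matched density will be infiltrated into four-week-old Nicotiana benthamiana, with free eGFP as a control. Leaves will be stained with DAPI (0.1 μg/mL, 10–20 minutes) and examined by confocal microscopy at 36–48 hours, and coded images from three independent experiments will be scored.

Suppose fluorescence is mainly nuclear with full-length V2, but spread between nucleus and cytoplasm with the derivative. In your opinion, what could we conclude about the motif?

Let's follow the fluorescence from gene to image. Both fusions share a promoter, tag and inoculum, so we expect broadly similar production. Could the derivative still accumulate poorly? It could, but having less protein mainly makes a cell dimmer, and does not move a nuclear protein into the cytoplasm. Expression would have to fall almost to the autofluorescence background to mislead us, which we would notice.

Once made, the fusion can stay whole, be destroyed or be clipped. Destroyed molecules simply drop out of the picture. Clipping matters more, because the sturdy eGFP barrel can survive and spread through both compartments, just like our control. To produce the whole result, though, removing sixteen residues would have to turn a largely intact fusion into one whose fluorescence comes mostly from fragments. That is possible, but a basic patch is more likely to be an exposed targeting or binding element than part of a folding core, so lost targeting is the likelier explanation. An anti-GFP blot of the same leaves would tell them apart.

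Next, the intact protein meets the nuclear pore. V2 is small, so the fusion, at roughly 40 to 45 kDa, can diffuse through. Concentrating it in the nucleus takes active import or binding to something inside. If we remove either, we expect fluorescence in both compartments, so the remaining nuclear signal need not imply a second targeting sequence. Finally, DAPI only marks the nuclei, and the brief staining and imaging treat both fusions alike.

We can reasonably conclude that residues 61–76 are needed for efficient nuclear accumulation of V2, consistent with a nuclear localization or retention signal. We have not shown that the motif is sufficient, or that it drives import. For that, we would attach it to a reporter too large to diffuse in, such as GFP–GUS.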